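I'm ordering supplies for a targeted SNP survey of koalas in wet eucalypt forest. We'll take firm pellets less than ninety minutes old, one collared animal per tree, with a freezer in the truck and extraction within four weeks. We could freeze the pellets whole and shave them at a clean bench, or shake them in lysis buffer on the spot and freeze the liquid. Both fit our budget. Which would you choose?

Mixing up individuals is the usual fear with droppings, but fresh pellets beneath a lone collared animal largely remove it.

Your options differ in how they lift a very thin layer off a bulky support. However carefully you slice, you probably leave some of that layer behind and include some support. A moving liquid probably does better because it touches the entire exterior and disturbs little else.

Your layer is the koala's own cells, and the support is leaf waste. Whatever the exact explanation, the practical difference is large. Expect around two loci in three to be missing after freezing and shaving, against about one in six after washing. The tidier bench method could cost you many of your animals at quality filtering.

Choose the wash. Order tubes in which a pellet can move freely, and prefill them with your kit's starting volume of lysis buffer, 800 µL of CD1 if you use PowerFecal Pro. Make sure that collectors really shake, keeping the pellet whole, as merely standing it in buffer helps little. Have them remove the pellet and freeze the liquid at −20°C straight away. That liquid is all you extract.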